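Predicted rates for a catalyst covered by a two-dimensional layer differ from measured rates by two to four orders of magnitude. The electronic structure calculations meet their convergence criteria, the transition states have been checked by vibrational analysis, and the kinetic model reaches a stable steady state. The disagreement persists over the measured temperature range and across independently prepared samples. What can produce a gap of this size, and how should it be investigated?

The likeliest cause is that the model describes a different site or limiting process from the experiment. Your checks establish numerical consistency, but leave those assumptions untested. If predictions are too high, suspect transport under the cover first, because reactants may cross its pores slowly or enter only at edges and defects, leaving most of the area idle. If they are too low, suspect exposed patches, steps or other minority sites doing most of the work.

Systematic energy error comes next. At 500 K, your gap corresponds to only 0.2 to 0.4 eV, well within the combined effects of functional, dispersion treatment, strain, cover height and lateral registry. After that, consider the wrong surface state or mechanism, including lateral interactions, oxidation or poisoning, and then entropy, since treating mobile adsorbates as harmonic can shift rates by an order of magnitude or more.

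Start by confirming that both rates use the same site normalization, pressures and standard states. Then plot the logarithm of their ratio against inverse temperature. A flat offset suggests site counts or prefactors, while a slope suggests wrong energetics or a different limiting step. Mismatched reaction orders point toward coverages or mechanism.

The most useful control is the uncovered catalyst, both measured and modeled. If the gap survives, fix the underlying chemistry, and vary flow and loading to exclude reactor transport. If it disappears, vary island size or defect density. Rates that scale with perimeter call for edge sites or explicit entry and diffusion steps, while rates that track exposed metal suggest the covered area contributes little.

On the computational side, use degree of rate control to identify the few states that matter. Recalculate those with a second dispersion-inclusive functional, realistic coverage and hindered motion corrections. If the cover is weakly bound and its registry unknown, sliding can move barriers either way, so compute the pathway with the cover fully relaxed, then with its atoms fixed at their starting x and y and free in z. Solve the kinetics separately for each, including reactant entry and product escape, to see whether the difference affects the rate. If plausible shifts of about 0.2 eV beyond that range cannot reproduce the rate, orders and activation energy together, use operando spectroscopy to look for a missing phase or intermediate before fitting anything further.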